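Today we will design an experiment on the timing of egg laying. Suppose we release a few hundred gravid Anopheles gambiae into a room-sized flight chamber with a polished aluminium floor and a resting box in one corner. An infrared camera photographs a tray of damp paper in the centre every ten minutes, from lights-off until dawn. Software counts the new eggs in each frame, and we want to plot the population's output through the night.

An insectary specialist would look straight at that polished floor. In a large, dark enclosure, these females often lay on shiny metal, perhaps mistaking it for water. Our camera would miss every such egg, and its infrared illumination should not be counted on to guide mosquitoes.

So move the tray and camera beside the resting box, and point a faint visible lamp at the paper for the entire night. Choose a cool lamp, keep its beam off the aluminium, and power it independently of the room timer. Dimming the whole room will not do, because the tray has to stand out.

How faint? There is no established value, and the advice comes from limited practical experience. Begin where you can just distinguish the tray, and alternate lit and unlit collections. Each morning, count eggs in previously cleaned floor patches, scale to the whole floor, and divide tray eggs by tray plus floor eggs. Keep the lowest brightness that makes this fraction high. Since our question concerns timing, also check that the light does not shift laying, using lit and dark small cages.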